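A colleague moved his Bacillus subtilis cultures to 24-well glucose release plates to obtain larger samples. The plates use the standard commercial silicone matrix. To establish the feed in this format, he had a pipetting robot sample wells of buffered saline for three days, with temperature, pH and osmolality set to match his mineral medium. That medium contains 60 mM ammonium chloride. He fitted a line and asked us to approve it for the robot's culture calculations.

The line should not be approved yet, because the saline lacks ammonium. With the standard matrix, ammonium cuts measurable glucose delivery by about half, and the reduction is fully developed by roughly 20 mM. Larger wells contain the same material, so expect his line to overstate the feed about twofold. A reaction between ammonia and concentrated glucose in the silicone may be responsible. Whether cells can use any products is unknown.

He should redo the work in this order.

1. Fill the same type of 24-well plate with sterile, complete medium, including the ammonium chloride. Use the culture volume, temperature and shaking.

2. Have the robot harvest three separate wells at each of several times across the three days. Weigh to correct for evaporation, and convert assayed concentrations to glucose masses.

3. Fit m = v × t + m0, with mass m, rate v, time t and initial burst m0. Leave out any late flattening. Rates, intercepts and saturation limits from 96-well plates should not be borrowed for this format.

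4. If the robot must handle other conditions, vary ammonium, osmolality, pH and temperature individually around this medium. Expect faster release with lower osmolality, more warmth or a pH near 5.

5. Divide each resulting rate, v_i, by the reference rate, v_ref, and multiply the ratios together: m = v_ref × Π(v_i / v_ref) × t + m0.

6. Test that equation on combinations left out of the fitting, aiming for errors within the scatter between wells. Measure acidic, ammonium-free media directly, since those two factors may interact.

7. In growing cultures, verify that residual glucose is near zero and oxygen transfer settles to a low plateau after the batch phase.

Complex media and other silicones need fresh calibrations. One high-release formulation is nearly indifferent to ammonium, pH and osmolality, so the software must not apply his corrections to every plate.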